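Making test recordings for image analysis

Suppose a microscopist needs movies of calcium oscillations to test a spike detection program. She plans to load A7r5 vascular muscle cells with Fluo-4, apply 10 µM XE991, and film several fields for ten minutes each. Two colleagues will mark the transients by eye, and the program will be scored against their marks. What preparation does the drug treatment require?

Most people would simply use the customary concentration and start filming, and here that is correct. At 10 µM, XE991 evokes calcium oscillations in A7r5 cells.

The dose needs closer attention when an argument depends on Kv7 channels being silent, as when a response to retigabine in the presence of XE991 is attributed to another target. Cloned Kv7.3/Kv7.5 retains around half its current in 10 µM XE991, and an equal concentration of retigabine takes it past the starting level, although Kv7.4 regains very little. Since laboratories disagree in their findings, anyone making that argument should first measure current in their own cells under vehicle, steady block, and blocker plus opener.

The microscopist, however, is comparing software with human annotation. A transient is an equally valid test object whether half the Kv7 current remains or none does, so current recordings would not alter any score. Her effort belongs in capturing clear movies with both faint and bright events. She should apply 10 µM XE991 as planned and collect the movies.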